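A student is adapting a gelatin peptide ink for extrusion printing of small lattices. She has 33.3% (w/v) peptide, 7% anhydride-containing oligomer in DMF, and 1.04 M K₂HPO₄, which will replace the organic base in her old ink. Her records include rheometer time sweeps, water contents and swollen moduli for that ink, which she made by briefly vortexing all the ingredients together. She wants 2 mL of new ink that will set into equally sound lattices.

**Question 1. Can she keep her old mixing routine?**

No. Where concentrated phosphate meets the peptide, a white precipitate appears, probably because the local salt level is so high. Thorough mixing reverses this. If the oligomer is already there, however, the network starts to form before the mixture is uniform, leaving it uneven and weak. Putting phosphate in last would also leave the solid dissolving during the reaction. Cutting the dose to avoid cloudiness removes base that keeps the amines available to react.

**Question 2. How exactly should she prepare the ink?**

She first adds 100 µL of phosphate stock to 900 µL of peptide stock. This gives 30% peptide and 104 mM phosphate, a level chosen to allow a longer working time for printing.

Next comes the decisive step. She mixes these two thoroughly for a minimum of 30 s and carries on until the liquid is entirely transparent. If haze remains at 30 s, she keeps mixing.

She then adds 1 mL of oligomer solution, starts the clock, vortexes for 5 s and loads the cartridge promptly. The ink now contains 15% peptide, 52 mM phosphate and 3.5% oligomer.

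**Question 3. How can she tell when to print, and whether the change worked?**

Phosphate inks set more slowly, so her old timings no longer apply. She should find the printing window with a new time sweep or a test disc. She should also cast discs from both inks, wash them, and compare swollen storage modulus, water content and salt-corrected dry mass. A pre-derivatised oligomer may give a lower dry mass. If the new discs are weak, her first question should be whether the premix really cleared. Support for this order comes from a narrow range of conditions, so she needs to see for herself that the precipitate redissolves with her gelatin.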